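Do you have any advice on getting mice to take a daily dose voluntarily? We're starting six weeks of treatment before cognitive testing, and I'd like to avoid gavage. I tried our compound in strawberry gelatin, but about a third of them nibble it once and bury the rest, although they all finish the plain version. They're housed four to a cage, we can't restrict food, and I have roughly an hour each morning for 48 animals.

Since they finish the plain gelatin, the compound's taste is the likely problem. I'd switch to a small peanut butter or cookie dough pellet, which usually masks bitterness better.

1. Try both on your refusers, using 100 to 200 mg pellets with the compound mixed in thoroughly. Rejection at first bite suggests taste, so dilute or sweeten further. Eating one dose and refusing the next suggests malaise, which may require a lower dose.

2. Train with plain pellets for three to five days, first in the home cage, then individually. Ramp through quarter, half and full doses before starting the six weeks. Avoid strawberry, which they may now distrust.

3. Dose in bare cages, one mouse each, so nothing gets buried or stolen. Three rounds of 16, allowing ten minutes to eat plus transfers, should fit your hour. Trained mice often finish within a couple of minutes.

4. Prepare pellets weekly by body weight and freeze them if the compound is stable. Give controls the same base, and log leftovers.

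For persistent refusal, try sweetened condensed milk diluted about 3:10 with water and offered from a micropipette, switching everyone so that vehicles match. Medicated chow is the last resort, since you lose individual dosing. If your cognitive task uses food rewards, choose a different flavor for dosing.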